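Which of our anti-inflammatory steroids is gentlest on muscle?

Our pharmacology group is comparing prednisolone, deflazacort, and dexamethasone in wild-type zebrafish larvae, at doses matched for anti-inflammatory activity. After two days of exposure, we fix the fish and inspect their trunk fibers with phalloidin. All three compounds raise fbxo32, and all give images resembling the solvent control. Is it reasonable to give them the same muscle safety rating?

Those images cannot support a tie yet. Dexamethasone can leave larval muscle fragile but visually normal, probably because the fish are too inactive to pull fibers loose. Your other compounds might do likewise.

End each exposure with an hour of free swimming at 39 °C, which increases activity. Withhold anesthetic until heating is over, then count deaths, anesthetize, and fix immediately. Give every compound and the solvent a matching group at 28.5 °C, using at least 20 larvae per group over three independent runs. Score coded images for recoiled fibers, and compare classes of 0, 1–6, and 7 or more with an exact test.

The evidence is limited and concerns dexamethasone, so make that your calibration control. It should produce mild detachment while heated solvent controls stay nearly intact. Shorten the heating if fish die or everything tears.

Also compare swimming during the challenge, because a compound that makes larvae lethargic could look safest. Heat stresses proteins too, so your ranking will describe detachment under heat challenge, which is only one aspect of muscle safety.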